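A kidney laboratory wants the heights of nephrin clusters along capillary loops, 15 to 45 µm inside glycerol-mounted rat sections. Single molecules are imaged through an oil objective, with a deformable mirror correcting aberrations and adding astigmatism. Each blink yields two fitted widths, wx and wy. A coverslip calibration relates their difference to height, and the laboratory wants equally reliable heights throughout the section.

Near focus, wx − wy ≈ Sz, so σz ≈ σ(wx − wy)/|S|. Precision therefore depends on the slope S.

At depth d, index mismatch adds path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], for sample index ns, oil index ni and normalized pupil radius ρ, with NAρ < ns. Correction leaves higher orders proportional to d, which reduce S. Recalibration merely measures this loss.

Astigmatism must therefore rise with depth. Simulate refocused spots with only the corrected modes removed, find the amplitude reproducing the coverslip curve at each depth, and apply it after correction.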